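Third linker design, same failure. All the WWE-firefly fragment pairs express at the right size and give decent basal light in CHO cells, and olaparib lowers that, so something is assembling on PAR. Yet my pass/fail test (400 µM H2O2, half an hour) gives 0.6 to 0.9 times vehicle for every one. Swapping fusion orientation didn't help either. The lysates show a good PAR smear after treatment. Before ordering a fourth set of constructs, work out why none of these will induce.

My best bet is that 400 µM H2O2 is too much and your constructs are fine. WWE split-luciferase sensors have a low, narrow peroxide window. At half an hour, light rises with dose up to roughly 50 µM, but higher doses suppress it even with plenty of PAR present, which fits your smear. The ceiling may differ in CHO, so titrate. Hold the order.

The candidates, likeliest first, are these:

- Excess peroxide suppresses the readout. The mechanism is uncertain, but it may oxidize the luciferase, injure the cells, or drain the ATP firefly needs through PARP hyperactivation. Use 25 to 50 µM, or switch to a few hundred micromolar MMS or a PARG inhibitor.
- Basal PAR already occupies most of the sensor, or excess polymer spreads the halves apart. Titrate sensor DNA and damage.

One plate should separate them. Run your best pair beside full-length firefly, preloaded with luciferin, with vehicle and twofold steps from about 3 to 400 µM H2O2, with and without olaparib. Read every minute or two for 30 minutes. Include wells with only a PARG inhibitor, such as 1 to 10 µM PDD00017273, to raise PAR without peroxide.

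If full-length firefly dims and olaparib rescues it, suspect PARP-driven ATP loss. Dimming without rescue points to oxidative injury. If it holds steady and no dose induces your pair, pursue the sensor titration.

Make a dose on the rising part of the curve your new pass/fail test, and retest your existing designs. When you can, add a matched pair with the nonbinding RNF146 WWE mutation R163A on the N-terminal luciferase fragment. A sensor rise with a flat mutant means PAR, while a fall in both means interference. If you need harsh damage, use blots or a fluorescent WWE probe. Split NanoLuc doesn't require ATP, but would need its own peroxide titration.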